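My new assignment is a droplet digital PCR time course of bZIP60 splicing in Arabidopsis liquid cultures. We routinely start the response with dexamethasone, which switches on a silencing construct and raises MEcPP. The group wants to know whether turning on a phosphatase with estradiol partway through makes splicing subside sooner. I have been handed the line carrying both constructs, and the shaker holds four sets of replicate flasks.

I should include the silencing-only parent with both inducers from the outset, giving up unstressed flasks. Estradiol can depress spliced bZIP60 in plants with no XVE induction system, despite unchanged silencing and MEcPP. An earlier decline could therefore be the chemical's doing, however precisely I count droplets.

Both lines will get dexamethasone, followed by estradiol or solvent. At each harvest, I will calculate the log2 estradiol-to-solvent ratio of normalized copies and subtract the parent's value from the phosphatase line's. Little is known about this suppression's timing, so every harvest needs parental samples.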